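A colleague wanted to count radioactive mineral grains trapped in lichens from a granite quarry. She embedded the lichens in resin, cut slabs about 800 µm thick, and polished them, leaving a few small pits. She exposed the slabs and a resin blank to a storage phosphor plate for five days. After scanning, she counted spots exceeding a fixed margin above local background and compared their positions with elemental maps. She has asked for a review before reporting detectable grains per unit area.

Her approach is appropriate. Thick, pitted slabs would need extra attention in a high-voltage gas detector, where surface air pockets can produce weak false hotspots, probably as charge builds up and discharges. With that instrument, one plots each spot's counts through the run to distinguish steady grains from rising or fading artifacts. She used a phosphor plate, which passively stores energy from radiation. The pits have no applied field in which to discharge, so they give no reason to reject her faint spots.

She can complete the routine analysis as follows.

1. Inspect the blank and the unused parts of the plate for uneven background or traces of an earlier exposure. Record the exposure time and scanner settings.

2. Outline the lichen in each slab and measure its area, leaving out the surrounding resin.

3. Keep the same detection rule for every slab. Count each distinct spot once, and note any merged patches that may contain several grains.

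4. Repeat the count with somewhat higher and lower thresholds to show how much the answer depends on that choice. This is most useful near granite fragments, whose own activity can obscure or resemble a separate grain.

5. Align the scan with the elemental maps using the slab edges, and record which spots coincide with uranium- or thorium-bearing minerals. List unmatched spots as chemically unconfirmed, since a real source may be buried or too small for the mapping to detect.

6. Divide the spot count by the lichen area, and give the threshold and slab thickness with the result.

Her description of the outcome as detectable grains per unit area is right, because weak or deeply buried grains can be missed. She can write up the existing exposure without further polishing or another measurement.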